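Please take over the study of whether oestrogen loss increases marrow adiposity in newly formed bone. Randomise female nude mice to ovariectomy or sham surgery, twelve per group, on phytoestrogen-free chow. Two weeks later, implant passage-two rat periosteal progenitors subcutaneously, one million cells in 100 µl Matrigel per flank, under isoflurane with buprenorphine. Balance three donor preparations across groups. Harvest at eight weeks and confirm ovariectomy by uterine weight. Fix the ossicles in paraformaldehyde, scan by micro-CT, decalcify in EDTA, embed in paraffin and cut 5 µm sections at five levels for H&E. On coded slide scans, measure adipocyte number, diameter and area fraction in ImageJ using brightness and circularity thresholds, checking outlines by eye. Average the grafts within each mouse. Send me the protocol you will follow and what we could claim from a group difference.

What counts as marrow in these grafts deserves the most thought. Subcutaneous Matrigel can recruit host cells and fill with ordinary fat, and ovariectomy tends to enlarge subcutaneous adipocytes. That background would therefore be unequal between groups. Measuring whole sections could show increased adiposity with no change inside bone. A cell-free plug would not provide a clean subtraction, because the rat cells alter remodelling and vascular growth. Likewise, if ovariectomy reduces bone formation, fat per total graft area could rise simply because more space is available.

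Identification is the second risk. Paraffin processing removes lipid, leaving holes that resemble empty sinusoids or gaps in residual gel. Brightness, circularity and inspection cannot always separate them, and oestrogen loss may change vessels and gel remodelling too. Coding the slides would not remove that bias.

Other concerns are less serious. Nude mice should tolerate rat cells, donor preparations are balanced, and uterine weight verifies oestrogen depletion. Adipocytes could come from either species, but your question concerns the tissue's fat content, so tracing their origin is unnecessary unless we claim a change in progenitor fate.

I will follow your surgery, implantation, eight-week harvest and processing, with two changes. First, I will measure only marrow cavities enclosed by bone, defined using histology and micro-CT, excluding surrounding fat and unossified gel. The primary outcome will be adipocyte area per marrow area, averaged within each mouse, with grafts lacking marrow reported separately by group and never scored as zero. Second, I will stain adjacent sections for perilipin 1, using an antibody recognising both species, to confirm that counted spaces are adipocytes. I am fairly confident these steps address the main risks, but less sure that every graft will form marrow. Provided both groups do so comparably, an increase would support the claim that ovariectomy raises marrow adiposity in ectopic new bone. It would not establish donor cell conversion, or separate direct oestrogen effects from weight gain and other ovarian changes.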